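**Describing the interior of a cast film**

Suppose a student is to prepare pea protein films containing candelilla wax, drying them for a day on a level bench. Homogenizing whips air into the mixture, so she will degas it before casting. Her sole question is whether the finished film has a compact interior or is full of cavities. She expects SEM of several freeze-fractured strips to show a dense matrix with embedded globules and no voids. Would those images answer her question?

They would. Cavities interrupt a fracture surface, and SEM displays them directly. Fracture images are sufficient for reporting both a compact interior and the presence of embedded globules.

The same material needs more care when the question is where the wax lies. Pea protein films with candelilla wax can appear unlayered by fracture SEM although stained sections show three layers under differential interference contrast. Anyone wishing to claim that the wax stayed dispersed through the thickness must therefore examine such sections beside a lipid-free control and inspect both faces.

This student is asking only about compactness. A dense interior remains dense whether the optical bands come from wax, settled protein or the cut edge, so staining would not alter her answer.

She should follow the ordinary procedure, taking strips from several parts of the sheet, fracturing them in liquid nitrogen and surveying each broken edge. If the images look as expected, she should write that the film has a compact interior containing embedded globules and keep her degassing routine.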